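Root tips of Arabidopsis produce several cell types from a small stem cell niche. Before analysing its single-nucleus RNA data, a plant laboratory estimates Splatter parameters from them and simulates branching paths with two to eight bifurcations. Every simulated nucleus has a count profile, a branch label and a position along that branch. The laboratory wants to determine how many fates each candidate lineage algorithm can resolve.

Start with how a branch is made. In log expression, its endpoint is roughly its starting point plus a random vector of fold changes. That vector is drawn without reference to the rest of the tree. Nothing guarantees separation, and projection into a few dimensions can remove much of what exists.

Now count the opportunities for contact. A binary tree with a trunk and b bifurcations has 2b + 1 segments, giving b(2b + 1) pairs. Three pairs meet at each bifurcation, leaving 2b(b − 1) that should stay apart. That is 4 pairs at two bifurcations and 112 at eight.

Algorithms see only expression, so any close pair can look like a connection, and some algorithms are far more easily misled. An accuracy curve over b thus reflects both tree size and false proximity. Separating them dictates the procedure.

1. Since proximity is the hidden variable, estimate it as S = (nearest-neighbour edges between segments sharing no branchpoint)/(all nearest-neighbour edges). S has not been validated, so compare it with embeddings coloured by true segment.

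2. Since either simulation or projection can raise S, calculate it in normalized expression and in each embedding. If it is high everywhere, suspect the simulation. If only one embedding is affected, try giving that embedding more dimensions.

3. Since S tends to grow with b, plot that relationship, then plot accuracy against S at fixed b. Compare algorithms at the values of b where S remains small, and show the others apart. This restriction does most to remove the confounding.

4. Since the surviving trees may all be small, obtain larger ones from a different simulator, such as PROSSTT. Check S again and hold nuclei per segment constant.

5. Score assignments by normalized mutual information. Score order on the longest true lineage as (concordant pairs − discordant pairs)/(their sum).

An advantage supports use on many diverging root fates only when it holds at low S under both simulators.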